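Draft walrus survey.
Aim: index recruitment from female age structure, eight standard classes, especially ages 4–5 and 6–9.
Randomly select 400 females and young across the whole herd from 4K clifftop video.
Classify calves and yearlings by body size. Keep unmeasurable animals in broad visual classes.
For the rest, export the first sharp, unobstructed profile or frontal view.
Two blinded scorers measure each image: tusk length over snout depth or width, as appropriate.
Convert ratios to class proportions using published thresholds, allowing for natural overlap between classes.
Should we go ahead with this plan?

A female picked from the video lies below the camera, dozing, lifting her head, jabbing at a neighbour and settling again. Selection across the whole herd gives her a fair chance of inclusion even if ages cluster, and broad visual classes keep her in the sample if her tusks never show. Calves and yearlings have little or no visible tusk, so body size suits them.

Eventually she faces the lens and the first sharp, unobstructed frame is exported. Nothing in that rule requires her tusks to lie square to the line of sight. From a clifftop, downward-pointing tusks are foreshortened, and their apparent length changes with every nod, while snout width, running across the image, stays the same. Tusks tilted 30 degrees out of the image plane lose about 13 percent of their length, and at 45 degrees about 29 percent. The frame can look perfectly frontal and still give too small a ratio. Profiles are less vulnerable, because tusk length and snout depth run in roughly the same direction and shrink together.

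Her image then reaches two scorers, who measure the same distorted outline and may agree closely. Neither blinding nor 4K resolution restores the missing length. Allowing for natural overlap between classes does not help either, since that describes variation among animals, whereas this error pushes consistently towards younger ages. A female of ten or more can land in the 6–9 class, and one of six or seven in the 4–5 class. Some also slip out of those classes at the bottom, but where older females are numerous, the likely result is exaggerated recruitment. The size of that risk depends on camera angle and posture, so it need not cancel between surveys.

The survey should go ahead once the frame rule is changed. Follow each animal through her head movements and export a true profile, or a frontal frame in which the tusks swing square to the camera and their length peaks relative to snout width. Animals offering neither view belong in the broad visual classes already planned.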